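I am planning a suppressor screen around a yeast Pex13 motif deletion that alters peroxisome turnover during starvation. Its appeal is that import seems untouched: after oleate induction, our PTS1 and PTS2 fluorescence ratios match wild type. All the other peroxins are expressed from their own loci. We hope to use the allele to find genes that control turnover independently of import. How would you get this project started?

First establish that the allele really spares import, or your screen may return import genes. Native Pex7 can be plentiful enough to keep delivering PTS2 cargo despite faulty recycling. The decisive comparison is between mutant and wild type when this carrier is scarce.

1. Prepare each genotype with native and reduced Pex7 expression, plus a pex7 knockout, all carrying both reporters. The knockout defines failure but cannot reveal spare capacity.

2. For reduced expression, insert a tetracycline-responsive riboswitch immediately upstream of the PEX7 start codon. Begin with 250 µM tetracycline during a 16-hour induction at 30 °C in rich medium with 2% glycerol and 0.1% oleate. Give controls the same treatment.

3. Immunoblot Pex7 using a single C-terminal epitope, after confirming that the tagged protein works. Aim for about tenfold less, with similar amounts in both genotypes. Wild type must still import, so relax the repression if it does not. These conditions rest on mostly qualitative evidence for one motif and need checking in your strains.

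4. Compare peroxisome-to-cytosol ratios at each Pex7 level. Look for a PTS2 gap that opens on depletion while PTS1 stays normal. If both fail, suspect a general defect.

5. Locate Pex7 at native expression, since depletion cannot separate poor entry from poor return. Clear lysates at 2,000g, pellet organelles at 20,000g, and compare pellet with total, immunoprecipitating first if the signal is faint. Enrichment in the mutant suggests trapping. It should vanish without Pex18 and Pex21 and largely persist without the PTS1 receptors. You would need protease protection to claim that Pex7 is inside.

If a gap opens, report that the motif is required when Pex7 is limiting, and allow that altered turnover could follow from a transport fault. If import holds and Pex7 is distributed normally, you have much firmer grounds for the screen.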